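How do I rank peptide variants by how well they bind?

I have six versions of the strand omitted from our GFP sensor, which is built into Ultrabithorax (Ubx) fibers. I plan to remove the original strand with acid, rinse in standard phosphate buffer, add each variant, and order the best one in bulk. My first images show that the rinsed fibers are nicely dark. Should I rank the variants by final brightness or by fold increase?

Neither ranking will mean much until you know that those dark fibers can bind anything. After stripping at low salt, the acidic rim of the pocket probably docks against positively charged Ubx. All six variants could then look inactive, and you would be ranking noise.

Use 1.0–1.25 M NaCl for stripping and again for refolding to keep the site available. Going down to 0.5 M risks the same dead sensor, while going up to 1.5 M buries differences under background.

1. Start with new fibers, ideally 10–20 µm wide and made of 10% fusion in plain Ubx.
2. Prepare a stock buffer of 50 mM Tris and 50 mM NaH2PO4 for four 10-minute soaks.
3. For the first, add 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol, and set the pH to 2.0.
4. For the second, purposely use just 0.3 M NaCl, at pH 8.75.
5. For the third and fourth, use 1.25 M NaCl, 0.1% CHAPS and 10 mM 2-mercaptoethanol at pH 7.5, with 10 mM and then 20 mM imidazole.
6. Give separate fibers each variant, the original peptide, or no peptide. Use 120 µM peptide overnight at 25°C in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0.
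7. Adjust the green readings for diameter and blue dityrosine signal, and divide by the value for untreated fibers.

Proceed only if the original peptide clearly beats the blank. When both are dim, try more salt, and when both are bright, cut the salt, thickness or sensor fraction. The recipe has little replication behind it, so compare 0.5–1.5 M in quarter-molar steps and take the best peptide-to-blank ratio.

Then rank by the increase over the blank. This measures response at one high dose, so you will need concentration series before claiming differences in affinity.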